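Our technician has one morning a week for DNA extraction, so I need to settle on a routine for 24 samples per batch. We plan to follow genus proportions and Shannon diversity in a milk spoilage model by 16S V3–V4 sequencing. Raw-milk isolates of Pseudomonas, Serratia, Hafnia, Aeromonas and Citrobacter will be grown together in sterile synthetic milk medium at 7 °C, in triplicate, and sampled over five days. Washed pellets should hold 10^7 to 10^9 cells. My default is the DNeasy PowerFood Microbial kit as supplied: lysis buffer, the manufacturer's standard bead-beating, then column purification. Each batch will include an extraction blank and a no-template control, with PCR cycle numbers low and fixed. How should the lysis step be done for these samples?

For genus proportions and Shannon diversity to be meaningful, lysis must release DNA with similar efficiency from every member, and do so consistently over the five days.

The usual threat is that tough cells resist disruption and become underrepresented. Here the membership is known, because the medium is sterile and the five genera are inoculated. All are Gram-negative, non-spore-forming rods with thin peptidoglycan, which detergent and bead-beating open readily. Added enzymes or longer beating would have no resistant group to recover.

Less certain is whether the samples remain equally easy to extract as they spoil. Growth at 7 °C alters membrane lipids and may encourage extracellular polysaccharide, particularly in Pseudomonas. Neither change creates a wall that withstands beads, however. Carryover of protein and other medium components is addressed by washing the pellets and by the kit's inhibitor removal, which is designed for food cultures.

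The hundredfold range in biomass could also matter. At roughly 5 femtograms per genome, the pellets should contain about 50 nanograms to 5 micrograms of DNA, or somewhat more in dividing cells. The upper end is within the ordinary capacity of a silica spin column. The lower end supplies millions of templates, far above expected reagent background, and the blanks would expose unusual contamination. Shearing is no obstacle either, since standard beating leaves fragments much longer than the roughly 460-base-pair amplicon.

Differences in 16S copy number will make read proportions depart from cell proportions, but they arise independently of extraction, and no lysis adjustment would remove them. As for workload, 24 samples and a blank are a plausible morning's work with this kit, whereas extra incubations would consume time with no expected gain.

The default is sound. Use the PowerFood kit as supplied, with its lysis buffer and the manufacturer's standard bead-beating, for every batch.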